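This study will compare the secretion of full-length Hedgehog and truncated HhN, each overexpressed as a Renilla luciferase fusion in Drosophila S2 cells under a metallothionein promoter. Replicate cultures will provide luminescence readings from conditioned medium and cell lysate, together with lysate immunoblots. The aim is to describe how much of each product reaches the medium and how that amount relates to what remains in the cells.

All cultures in the main comparison will receive the same dose of cholesterol throughout expression. In unsupplemented medium, cholesterol supply limits self-cleavage of the full-length fusion. Concentrate increases its cleavage and secretion without increasing HhN secretion, so ordinary medium would both reduce the mature product and shift the comparison.

1. We will prepare complete Schneider's medium with Gibco cholesterol concentrate, taking 1× as 4 µL of 250× stock per mL. Cells will grow in it for five days, followed by 36 hours in fresh medium with the same cholesterol dose and 100 µM copper sulfate.

2. We will blot full-length lysates, because precursor can persist despite supplementation. The processed fusion runs near 56 kDa, below the precursor. Unsaturated band intensities will give f = processed/(processed + precursor).

3. To set the working dose, we will apply these steps at 0, 0.5×, 1× and 2×. The lowest dose at which f plateaus and cells remain healthy will be used for both constructs.

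4. For each culture, we will subtract background, scale readings to the total sample volumes, and calculate R = medium activity/lysate activity.

5. For the full-length fusion, we will also calculate R/f, which gives release relative to mature cellular protein provided both forms are equally luminescent. Precursor contributes light to the lysate but is undetectable in medium, so a low R alone cannot demonstrate retention by the cholesterol anchor. Where precursor is essentially absent, R will stand unchanged.

6. We will include carrier-only cultures to interpret release. Extra cleavage is the likely source of the extra secretion, but if carrier also raises release, we will not credit cleavage with the whole gain.

7. We will not treat HhN as a freely secreted baseline, since it accumulates in the endoplasmic reticulum and Golgi of these cells. We will report medium activity and R for both constructs at the shared dose, adding f and R/f for the full-length fusion.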